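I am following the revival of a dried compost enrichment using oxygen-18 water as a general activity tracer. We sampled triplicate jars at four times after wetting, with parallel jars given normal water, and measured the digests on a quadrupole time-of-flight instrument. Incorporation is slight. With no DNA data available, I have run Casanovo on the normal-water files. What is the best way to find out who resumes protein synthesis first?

Restrict the search database to high-confidence predictions, beginning with scores above 0.99. Whatever the tracer or analyzer, gaps in a fragment series let the software propose incorrect sequences of the correct mass. Once in the database, these can beat the real peptide on its own spectra, and decoys will not expose them. The oxygen label ends up attached to a sequence with a misleading taxonomy or none. Rejecting that hit later merely leaves the spectrum unidentified, which is why a smaller database can reveal more active peptides.

Combine the retained predictions across time points, search them as intact peptides at a 1% false discovery rate, and quantify oxygen incorporation.

Scores may behave differently on your instrument, so 0.99 is provisional. Run complete searches at, for example, 0.95, 0.99 and 0.995, and look at which spectra switch sequence. Trimming one set of results cannot show the recoveries. Select the database giving the most labeled peptides that recur in at least two samples and match credible reference organisms, then use it throughout the time course.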